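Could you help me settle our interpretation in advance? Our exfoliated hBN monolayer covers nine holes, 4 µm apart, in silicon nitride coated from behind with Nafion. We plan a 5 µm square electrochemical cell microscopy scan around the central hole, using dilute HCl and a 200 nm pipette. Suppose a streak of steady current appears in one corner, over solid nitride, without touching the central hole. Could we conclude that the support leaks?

Your picture will cover less than your sample does, and that limits what "without touching" means. When something can travel beneath a covering, its point of entry may lie well away from its destination. Crop out the destination, and an ordinary connection looks like an isolated fault.

You have eight more contacts to the Nafion just outside the frame. Coating also produces wrinkles, each with a cavity underneath. Protons can pass through monolayer hBN and run along such a cavity to a hole, probably by way of trapped water. Your corner streak could be the end of one of these routes, in which case calling it a leak would discard real transport and perhaps a sound device. Examples are scarce, so I can't give you a typical current or a safe distance.

You could not conclude that yet. An intact support can show current wherever a wrinkle links it to a backed hole, including one you didn't scan. Take atomic force height and adhesion maps of all nine holes with the Nafion already in place, and lay the current over them. Look for a ridge a few nanometres high beneath the streak, allowing for the streak being as broad as your meniscus. If that ridge reaches any hole, it supports channel transport, and those pixels belong in their own category, outside the blank. If nothing connects, start looking for leakage or damage.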